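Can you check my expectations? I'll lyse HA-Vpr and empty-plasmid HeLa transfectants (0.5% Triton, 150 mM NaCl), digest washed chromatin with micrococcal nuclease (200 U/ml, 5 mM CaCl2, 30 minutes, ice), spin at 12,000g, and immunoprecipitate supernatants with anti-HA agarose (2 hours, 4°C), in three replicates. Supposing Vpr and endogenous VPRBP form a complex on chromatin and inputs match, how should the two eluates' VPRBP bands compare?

The complex has to survive each step and end up in the supernatant, so I would follow it through. Triton at 0.5% with 150 mM NaCl removes soluble Vpr and VPRBP and may strip some loosely bound material from chromatin. These are mild conditions, though, and they would have to remove nearly all the bound complex to erase your signal.

The digestion deserves a closer look, because micrococcal nuclease is slower on ice and the 12,000g spin discards whatever remains insoluble. However, 200 U/ml for 30 minutes with ample calcium should release useful material, and you only need soluble fragments, so partial digestion is enough. The enzyme also cuts RNA, but Vpr binds VPRBP directly and needs no nucleic acid bridge. Calcium can compact chromatin and activate calpains, although the cold and the earlier removal of cytosol limit proteolysis. These effects are more likely to trim the yield than change the comparison, and VPRBP in the post-spin input would confirm its release.

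Finally, agarose and antibody can retain some chromatin nonspecifically, bringing VPRBP into both eluates. With matched inputs and washed beads, that should be small beside specific capture, and your empty-plasmid sample measures it. Two hours at 4°C is gentle on the complex, and any antibody chains shed during reducing elution run near 25 and 50 kDa, well away from VPRBP at roughly 170 kDa.

You should see a clear VPRBP band in the HA-Vpr eluate and little or none in the empty-plasmid eluate across the three replicates. Both extracts contain endogenous VPRBP, but only one has the tagged bait to bring it onto the beads. That enrichment would support association of the two proteins in the nuclease-released chromatin fraction.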